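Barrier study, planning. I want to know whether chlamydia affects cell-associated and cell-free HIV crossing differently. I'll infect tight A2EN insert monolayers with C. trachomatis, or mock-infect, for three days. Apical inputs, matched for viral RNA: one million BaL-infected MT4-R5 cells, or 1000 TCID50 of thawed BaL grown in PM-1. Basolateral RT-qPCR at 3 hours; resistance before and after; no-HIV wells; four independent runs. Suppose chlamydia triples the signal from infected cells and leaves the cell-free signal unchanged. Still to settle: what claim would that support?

The result would support the claim that, in this model, chlamydial infection increases the HIV RNA crossing the monolayer from infected cells about threefold at 3 hours, with no detectable effect on crossing by the cell-free inoculum.

The inocula come from different lines, MT4-R5 and PM-1, so could virion fitness or host molecules in the envelope explain the contrast? Each inoculum is compared with itself on mock-infected monolayers, so any baseline difference in crossing cancels in the fold change. Replicative fitness has little room to act, because 3 hours is too short for a new round of infection and RT-qPCR counts RNA whether or not it is infectious. A producer-line difference would have to make one set of BaL virions respond to chlamydia while the other ignored it entirely. That is much less plausible than the large difference between a free particle and a living cell that can adhere, migrate and release virus at the epithelial surface. It does not change the claim.

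For the analysis, calculate the chlamydia-to-mock ratio for each inoculum in each run, then compare the log ratios across the four runs. Show the no-HIV wells as background and the resistance readings alongside. Maintained resistance, together with unchanged cell-free passage, would argue against a general leak.

Working wording: "C. trachomatis selectively enhances cell-associated HIV crossing of A2EN monolayers, measured as basolateral viral RNA."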